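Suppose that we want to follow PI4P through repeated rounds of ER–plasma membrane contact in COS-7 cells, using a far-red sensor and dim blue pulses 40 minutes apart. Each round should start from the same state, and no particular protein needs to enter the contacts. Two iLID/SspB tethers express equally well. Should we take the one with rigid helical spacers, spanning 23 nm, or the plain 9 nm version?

These tools share a switch but differ in reach. A switch governs single bonds, whereas an adhering patch lets go only when its many bonds have released. Greater reach probably recruits more of them. If the tethered patches outlast the dark interval, later pulses will start with contacts already present, and a changed PI4P response could be mistaken for adaptation.

One might expect the short tether to linger, since it keeps its partners concentrated, but the order is the reverse. Longer rigid spacers give larger contacts that form sooner, disperse more slowly and leave a higher residual. Take the 9 nm version. Expect a recovery half-time of roughly six minutes, follow contact area with non-activating light, and confirm that it has returned to baseline before each new pulse.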